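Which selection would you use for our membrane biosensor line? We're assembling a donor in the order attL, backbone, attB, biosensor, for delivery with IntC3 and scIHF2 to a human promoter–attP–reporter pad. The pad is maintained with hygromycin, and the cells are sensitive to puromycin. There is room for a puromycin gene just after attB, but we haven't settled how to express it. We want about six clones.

A clash with the pad's existing marker isn't a problem, since your cells are still puromycin-sensitive. Think instead about having two entry sites on one donor. Anything that borrows a function from neighbouring DNA works only if the right neighbour arrives, and competing reactions deliver different neighbours. A promoterless gene behind attB would depend on landing beside the pad promoter. Otherwise, you could kill your targeted cells and blame the integrase.

IntC3 actually favours attL as the partner for attP, and leaves the backbone in. The evidence is limited and the cause unknown, but plan for promoter, attP, backbone, attB, marker, biosensor, attL, reporter. The backbone then separates the pad promoter from your marker.

Give the puromycin gene its own promoter, such as PGK. Random integrants will survive too, so pick a few dozen colonies. Test the promoter–backbone and biosensor–reporter junctions, along with those for attB insertion and backbone-free insertion, and choose your six from subclones with both junctions sequenced.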